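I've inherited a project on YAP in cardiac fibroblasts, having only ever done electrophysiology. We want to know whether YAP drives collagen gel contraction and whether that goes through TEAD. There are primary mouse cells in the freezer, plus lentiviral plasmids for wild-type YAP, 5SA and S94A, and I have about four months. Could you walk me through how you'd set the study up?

I'd compare empty vector, wild type and 5SA, which escapes inhibitory phosphorylation, in floating collagen gels, each with control or TEAD knockdown. S94A disrupts TEAD binding but may also affect other partners, such as SRF in mammary cells, so treat it as supporting evidence. Check whether yours is on the wild-type or 5SA background, and compare it with that parent.

Spend month one on lentiviral approval, making virus in HEK293T cells and practising gels. Check which Tead paralogs your cells express and order siRNAs to target them together. Use fibroblasts by passage two or three, because stiff plastic activates YAP and turns them into myofibroblasts, shrinking your window.

In month two, transduce, confirm comparable expression by western, and check by qPCR that Ccn1 and Ankrd1 rise with YAP and fall with TEAD knockdown. Start with 100,000 cells in 0.5 ml of 1.5 mg/ml neutralised collagen I per well of a 24-well plate, mixed on ice. Set for an hour at 37°C, add medium with 0.5 to 1% serum, free the edges, and photograph at 0, 24 and 48 hours to measure area. Precoating wells with BSA helps gels release cleanly. Include TGF-β1 at 5 ng/ml as a positive control.

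Use month three for triplicate gels from at least three independent isolations, counting cells afterwards because YAP also drives proliferation. If YAP's extra contraction over the matched vector disappears with TEAD knockdown in healthy cells, that supports TEAD dependence.

Keep month four for repeats, rescue with siRNA-resistant TEAD, and Yap/Taz siRNA to test the endogenous proteins. If vector gels already contract strongly, halve the cell number.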